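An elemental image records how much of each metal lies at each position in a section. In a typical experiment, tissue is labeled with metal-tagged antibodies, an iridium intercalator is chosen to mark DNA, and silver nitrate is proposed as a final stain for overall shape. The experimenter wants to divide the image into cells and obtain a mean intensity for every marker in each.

Signal arises from metal atoms regardless of how they reached a pixel. Silver nitrate applied after the intercalator, even at 10 µM, can leave flakes containing both elements. As a simple model, let F be the amount of flake, with positive constants a and b:

Ir = nuclear signal + aF

Ag = tissue signal + bF

If F is independent of the true signals, it adds ab × Var(F) to their covariance across cells, pushing the correlation upward. Discarding Ag leaves aF in the first equation, where it can mimic nuclei. Since the dependence of F on concentration is unknown, dilution cannot be assumed to remove it. Omitting silver does.

The outline must then come from other channels. For well-stained cytoplasmic, membrane and matrix markers, compute (intensity − low)/(high − low) from each channel's 0.5th and 99.5th percentiles, so that no marker dominates through brightness alone. Clip to the interval from zero to one, average, and segment with the nuclear channel. Confirm that iridium tracks histone H3.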